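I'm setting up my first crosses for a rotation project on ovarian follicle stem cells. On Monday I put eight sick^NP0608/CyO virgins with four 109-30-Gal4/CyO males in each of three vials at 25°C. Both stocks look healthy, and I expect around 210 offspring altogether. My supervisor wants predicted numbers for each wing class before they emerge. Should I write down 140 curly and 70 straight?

Write down about zero straight-winged flies, with essentially every adult curly. The driver 109-30-Gal4 sits in *sickie* (*sick*) and does not complement the lethal sick^NP0608 allele, so both of your parents carry a *sick* mutant chromosome.

A quarter of the zygotes are CyO/CyO and die. Another quarter inherit the driver and sick^NP0608, and these are expected to die before adulthood too. The remaining half are curly. Your prediction of 70 would hold only if the two chromosomes fully complemented.

Let the three vials serve as a check, since this lethality was described without progeny numbers or a stage of death. Remove the parents, then score all offspring, including late ones, before a second generation emerges. If none of n adults has straight wings, report an approximate 95% upper limit of 3/n, which is about 2% for 140 flies. Genotype any apparent survivor, because Curly can be misread.

Do not add vials. To study *sick* in these stem cells, use 109-30-Gal4 to drive RNAi, with the same driver in your controls.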